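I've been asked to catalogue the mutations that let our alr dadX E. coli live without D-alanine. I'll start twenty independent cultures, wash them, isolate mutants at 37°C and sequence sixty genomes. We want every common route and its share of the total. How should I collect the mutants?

To enter my catalogue, a mutant must both bypass the requirement and build a colony. Whenever detection demands something extra, real cases that fail the extra demand drop out, and the remainder get mistaken for the whole.

I remember this from NMR maps of where a sugar touches a protein. A key contact can vanish because its signal broadens, probably through binding and release, so the map favours whatever stays sharp.

My sharp signals would be the sturdy mutants. One making barely enough D-alanine probably has a weak wall and bursts on ordinary agar. I could overrate the robust routes and miss others entirely.

LB does undercount these mutants: expect roughly tenfold more on osmoprotective agar, where even deleting the backup racemase gene metC may not reduce escape. So I'll autoclave 75 g/L brain-heart infusion with 20 g/L agar, and mix it equally with separately autoclaved 200 g/L sucrose containing 10 mM magnesium sulfate. Each culture goes on this and on LB. I'll wait until counts plateau, restreak each isolate on the medium it came from, and report the routes separately for each medium.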